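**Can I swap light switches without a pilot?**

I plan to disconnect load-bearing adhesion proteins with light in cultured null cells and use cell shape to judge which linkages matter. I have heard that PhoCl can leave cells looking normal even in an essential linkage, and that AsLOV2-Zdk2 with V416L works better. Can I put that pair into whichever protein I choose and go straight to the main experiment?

**Best answer**

An unchanged cell tells you about a linkage only if that linkage has come apart and faces a load. The PhoCl warning comes from talin-1 at residue 447, where minutes of intense violet light fail to collapse fibroblasts. There, AsLOV2-Zdk2 often collapses them within tens of seconds, and you can simply adopt V416L. The pair also works in keratinocyte desmoplakin II, though lit junctions break only when pulled.

In other proteins, you need to check it. Choose a site that tolerates insertions and make N-terminal fragment–mCherry–AsLOV2(V416L) plus Zdk2–YPet–C-terminal fragment. Both together should restore function in the dark, and neither should alone. Holding matters because V416L ruptures at slightly lower force than wild type.

Next, deliver repeated 458 nm pulses, initially about 3.2 mW/cm² with four scan iterations, at a dose that leaves a light-insensitive AsLOV2 control unaffected. Watch at 514 and 561 nm, avoiding 488 nm. Diverging colors indicate release, but overlapping ones cannot rule it out.

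For each new protein, establish dark holding and light release first, then apply stress before declaring the linkage unnecessary.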